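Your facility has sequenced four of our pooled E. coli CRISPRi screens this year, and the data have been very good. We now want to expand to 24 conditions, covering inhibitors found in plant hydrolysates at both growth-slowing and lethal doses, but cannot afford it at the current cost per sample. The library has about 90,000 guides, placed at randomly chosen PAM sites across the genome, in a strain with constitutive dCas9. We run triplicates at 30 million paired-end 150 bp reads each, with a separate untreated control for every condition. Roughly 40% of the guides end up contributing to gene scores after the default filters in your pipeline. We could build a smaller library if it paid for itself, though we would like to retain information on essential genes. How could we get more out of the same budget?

I would build a library of about 20,000 designed guides, sequence it with short single reads and share the untreated controls. Your current design would need 144 samples and 4.3 billion read pairs. Running 24 conditions in triplicate with two untreated controls and a starting sample per replicate batch takes 81 samples. At 5 million reads each, that is about 400 million reads, a tenfold reduction with 250 reads per guide. If both doses double your condition count, it is about 770 million.

Random placement puts many guides on the template strand, where they repress weakly, or between genes, which probably explains most of the unused 60%. Choose four or five per gene that pair with the nontemplate strand, favouring good performers from your four screens and excluding off-target matches and known toxic seeds. Add about 500 non-targeting controls. Synthesis and cloning should pay back at this scale, but compare quotes first, because sample preparation costs will not fall with read depth.

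For many essential genes, constitutive dCas9 removes strong guides before treatment starts, so deeper sequencing helps little. Template-strand guides persist, and their mild knockdown can still give a phenotype in the most dosage-sensitive genes, especially ribosomal ones. Include around ten template-strand or mismatched guides per essential gene, which adds about 3,000 and works in your current strain. Score them separately as partial knockdowns. Tightly inducible dCas9 is better if you need strong knockdowns, but requires revalidation.

To choose them, ask us to rerun your four screens with template-strand guides retained, and favour those with a modest growth cost or a reproducible stress response. At lethal doses, expect the ribosomal ones to rise as a group, since reduced translation tends to protect cells. That is uncertain for hydrolysate inhibitors in E. coli, so plot them by functional class against neutral intergenic guides and confirm any protection by colony counts.

Single reads of 50 to 75 bases suffice if they span the guide, although a shared paired-end lane is sometimes cheaper, so ask us to price both. Indexing by PCR yourselves, with staggered primers, saves more. If you would rather not rebuild, these changes and shared controls still apply. Subsample your existing data to 10 million reads and check that the hits hold.

Before committing, establish doses in plates and pilot two inhibitors. Aim for 30 to 50% growth inhibition, matching generations to the controls, and around 10% survival for lethal doses. Keep at least 500 surviving cells per guide, and add matched controls for any solvent or recovery outgrowth. Freeze pellets from everything, then sequence the growth-slowing doses first.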